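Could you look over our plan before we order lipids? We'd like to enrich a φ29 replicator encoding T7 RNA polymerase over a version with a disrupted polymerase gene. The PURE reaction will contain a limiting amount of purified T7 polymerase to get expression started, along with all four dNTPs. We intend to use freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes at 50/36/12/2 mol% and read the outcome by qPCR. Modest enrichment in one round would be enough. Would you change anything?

Your membrane is a reasonable choice. The thing I check in a plan like this is what the winning gene supplies. When it encodes guanylate kinase and replication depends on converting dGMP, inactive templates in this membrane replicate substantially alongside producers, even from separate liposomes. For that selection I would use fresh membranes with 30 mol% cholesterol, which partly restores the producers' hold on the benefit.

You are supplying all four dNTPs, and your active template gains by making more RNA polymerase. That selection gives modest enrichment in the cholesterol-free membrane, which is what you want. I would proceed as follows.

1. Coat your beads with the 50/36/12/2 mixture according to your usual procedure.

2. Assemble the PURE and replication reaction with the complete dNTP set. Keep purified T7 polymerase limiting, since the advantage depends on the encoded enzyme making a difference.

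3. Add the two templates in a known ratio. Keep the DNA dilute, because a disrupted template sharing a vesicle with an active one can use its polymerase.

4. Form and freeze-thaw the liposomes, then add DNase outside so that unencapsulated templates do not contribute.

5. Take a starting sample, incubate under your normal conditions, and take a final sample. Inactivate the DNase before releasing the DNA for analysis.

6. Measure both templates with specific qPCR assays. Divide final by starting copies for each, and then divide the active template's fold amplification by the disrupted template's. A value reproducibly above one means the active replicator is being enriched.

You can also express the outcome as active copies over total copies at each time point, which shows directly how the pool has shifted. Order the four lipids you listed and run the experiment as designed.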